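Dozens of brain lesions can follow a seemingly small dose of KRAS vector in a newborn mouse. "Small" comes from gene delivery, which aims to reach many cells. Lesions need only rare initiating events, and young vessels may be unusually susceptible.

In neuronal imaging, a faster calcium indicator can give lower peaks than its predecessor, probably partly because signal accumulates less between spikes. Judged by the old norms, healthy animals seem impaired. In both cases, the yardstick was made for something else.

Exercise.

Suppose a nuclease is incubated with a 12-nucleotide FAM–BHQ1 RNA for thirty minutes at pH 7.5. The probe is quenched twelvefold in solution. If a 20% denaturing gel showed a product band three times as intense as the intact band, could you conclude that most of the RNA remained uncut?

Solution. The tempting calculation, 3/(3 + 12) = 20%, transfers a yardstick between settings, and so imposes the first setting's properties on the second. Like the customary dose or the old norm, twelve may be too high here, which would exaggerate the uncut RNA.

Indeed, denaturing electrophoresis can abolish most BHQ1 quenching, probably by modifying it chemically. Product may be only about 1.7 times as bright per mole, giving 3/(3 + 1.7), or 64% cleaved. The conclusion is therefore unsupported. Since 1.7 is not universal, run equimolar fully cleaved and intact standards on the same gel, take their intensity ratio f, and calculate 3/(3 + f).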